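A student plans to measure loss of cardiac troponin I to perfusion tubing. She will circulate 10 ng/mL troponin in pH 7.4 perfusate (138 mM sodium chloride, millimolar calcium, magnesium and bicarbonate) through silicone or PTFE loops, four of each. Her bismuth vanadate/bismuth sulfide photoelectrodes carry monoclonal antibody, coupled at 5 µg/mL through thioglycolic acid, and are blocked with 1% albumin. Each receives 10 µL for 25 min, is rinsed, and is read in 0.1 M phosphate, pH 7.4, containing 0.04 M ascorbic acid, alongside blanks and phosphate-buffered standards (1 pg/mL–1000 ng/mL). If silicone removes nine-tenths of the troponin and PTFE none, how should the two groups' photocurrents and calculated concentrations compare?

Let's start with what makes the signal. Light generates charge in the bismuth vanadate and sulfide, and ascorbate supplies electrons to the holes. Captured troponin adds an insulating protein layer that hinders ascorbate's access, so we expect more troponin to give less photocurrent. Across such a wide range of standards, the response is normally approximately linear in the logarithm of concentration.

We should ask whether perfusate can be read against phosphate-buffered standards. Its salts could alter binding or leave a deposit on the electrode. But 138 mM sodium chloride at pH 7.4 is an ordinary environment for an antibody, and the 10 µL drop is rinsed away before every electrode is read in the same strong buffer. Little calcium or magnesium remains to precipitate with phosphate. Some troponin antibodies are sensitive to calcium, mainly when troponin I is complexed with troponin C, but both groups share the same perfusate, so a proportional change in recovery would cancel in their ratio. To hide the loss, the salts would have to nearly abolish the response, which is implausible here. A freshly spiked, uncirculated perfusate sample would reveal any modest absolute bias.

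Now we can place the samples on the curve. PTFE leaves 10 ng/mL and silicone leaves 1 ng/mL. Both lie at least two decades from either end of the standards, so neither should be near the floor or saturation. If we write the current as I = a − b log C, their separation is simply b, the change per decade.

We should therefore see higher photocurrent for silicone than for PTFE, with both below the blank. The gap will be one decade's worth of signal, about a sixth of the change across the standards if the curve is log-linear throughout. The calculated concentrations should be about 1 ng/mL for silicone and 10 ng/mL for PTFE, recovering the 90% loss.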